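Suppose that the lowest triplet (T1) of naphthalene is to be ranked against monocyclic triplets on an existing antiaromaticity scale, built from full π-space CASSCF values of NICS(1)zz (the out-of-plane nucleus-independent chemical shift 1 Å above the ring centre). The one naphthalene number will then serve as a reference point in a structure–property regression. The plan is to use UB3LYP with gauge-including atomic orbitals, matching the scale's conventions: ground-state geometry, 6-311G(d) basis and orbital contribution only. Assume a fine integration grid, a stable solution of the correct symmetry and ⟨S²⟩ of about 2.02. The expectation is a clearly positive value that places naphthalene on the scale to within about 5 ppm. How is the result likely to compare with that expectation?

Geometry, basis and the orbital-only convention all match, and gauge-including orbitals remove origin dependence. With ⟨S²⟩ near 2.02 and a stable solution of the right symmetry, I can set aside spin contamination and a wrong state. T1 is mostly a single HOMO-to-LUMO configuration, so one determinant should describe its density reasonably.

But shielding is a response property. B3LYP does well for ordinary aromatics because their currents are diatropic and their gaps large, so errors in those gaps matter little. Do I still have that protection here?

Promoting an electron leaves a β vacancy in the old HOMO, just above HOMO−1, and an α electron in the old LUMO, just below LUMO+1. Both pairs have the symmetry to be coupled by rotation about the perpendicular axis. They drive a paratropic current, so I expect a positive sign, with a magnitude that varies roughly inversely with two small gaps. Keeping the ground-state geometry also forgoes the bond relaxation that would widen them.

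The two methods handle that sensitive response differently. With only 20% exact exchange, UB3LYP tends to make these mixings too easy, whereas full π-space CASSCF treats the coupled configurations explicitly and, lacking dynamic correlation, tends to give a stiffer response. Stability only tells me that the mixing costs some energy, without showing that the cost is right. If the paratropic term is 50 to 100 ppm, a gap just 20% too small adds about 12 to 25 ppm. I can't rely on cancellation, since the other points are CASSCF values, and an error in this reference would pass into the regression.

I therefore expect a clearly positive value that overshoots the scale, plausibly by tens of ppm, and could misrank naphthalene. I would compute this one point with CASSCF(10,10) and gauge-including orbitals under the same conventions.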